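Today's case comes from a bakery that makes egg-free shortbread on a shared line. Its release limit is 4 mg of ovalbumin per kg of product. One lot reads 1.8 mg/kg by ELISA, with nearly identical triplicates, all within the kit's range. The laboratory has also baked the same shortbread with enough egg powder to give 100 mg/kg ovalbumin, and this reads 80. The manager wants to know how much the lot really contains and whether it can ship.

You probably divided by 0.8 and got about 2.3. But that assumes recovery is the same at 4 mg/kg as at 100. With baked egg, it can slide from roughly 80% to 35–40% at trace levels, even with an identical recipe and oven. Tight triplicates won't warn you, because all three share the bias, and the kit's standards were never baked in shortbread.

So divide the reading by the limit: 1.8/4 is 45%. Any lower recovery means failure, and that is plausible. Hold the lot.

Now bake references at 0, 2, 4, 8 and 20 mg/kg, adding egg to the dough as a diluted premix. True content is ovalbumin added over baked mass. Extract each several times alongside the lot, and interpolate true content between the two references whose readings enclose 1.8. Ship only if the lot reads below an independently prepared 4 mg/kg reference by more than the measurement uncertainty.

Evidence for this decline is narrow and its cause is unsettled, so certify with your own references.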